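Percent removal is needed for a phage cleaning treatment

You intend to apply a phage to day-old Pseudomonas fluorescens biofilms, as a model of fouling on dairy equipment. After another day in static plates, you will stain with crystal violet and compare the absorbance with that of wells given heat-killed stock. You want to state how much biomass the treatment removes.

Possible fault: If heated stock adds biomass to the comparison wells, that addition gets counted as removal. Heated phage Thanatos stock appears to promote early Shewanella oneidensis biofilm, although labs do not all get the same result. A few more wells will show whether your stock does this to mature Pseudomonas biofilm.

Procedure: Treat parallel 24-hour biofilms with equal volumes of live stock (P), heated stock (H) or plain medium (U). Use your working dose, match the two stock dilutions, and verify that the heated material gives no plaques. Stain everything after the same exposure. Do this in three independent experiments.

Calculation: From each experiment's blank-corrected means, obtain P/U and H/U, and report both. Percent removal by the preparation is 100 × (1 − P/U). Using heated wells would divide the remaining fraction by H/U, flattering the treatment whenever that ratio exceeds one.

Action: If H/U is repeatedly about one, your planned comparison is fine under these conditions. If it departs from one, show removal against both controls and quote the plain-medium figure as the cleaning performance.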